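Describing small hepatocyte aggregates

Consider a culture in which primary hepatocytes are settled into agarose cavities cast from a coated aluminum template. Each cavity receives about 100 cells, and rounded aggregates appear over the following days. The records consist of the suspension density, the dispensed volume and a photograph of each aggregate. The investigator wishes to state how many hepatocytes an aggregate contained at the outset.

Density multiplied by volume gives only a ceiling. Withdrawal of a template can roughen the gel, creating crevices that hold cells mechanically although agarose is non-adhesive. Coating or polishing offers little protection. Roughly a tenth to a half of the cells may be retained, mostly for days, while the remainder round up normally. This range is poorly established and cannot serve as a correction factor.

The essential measurement is a census of the walls. First establish delivery, D, by counting about ten dispenses of stirred suspension. At a fixed starting time, image the entire depth of several cavities per casting batch and count the cells outside the aggregate, W. Fluorescent labeling in spare cavities helps. The starting number is D − W, and the collected fraction is (D − W)/D. Confirm the result with nuclear counts in a few early aggregates.

State the seeded and measured numbers separately, giving the standard deviation, well count and time. D is an acceptable starting number only where W proves to be essentially zero.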